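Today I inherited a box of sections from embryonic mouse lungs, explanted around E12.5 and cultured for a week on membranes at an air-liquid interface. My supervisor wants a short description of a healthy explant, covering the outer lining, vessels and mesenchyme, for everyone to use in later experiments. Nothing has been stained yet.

My first impulse is to write "enclosed by WT1-positive, ALDH1A2-positive mesothelium", but that describes a lung in an embryo. After this much culture, both markers can be unfaithful in ordinary controls, so I cannot require a rim even on the air side. KDR has a similar weakness.

I will draft the description around EMCN, ACTA2, TAGLN and POSTN, whose patterns should carry over. Since the supporting observations are few and qualitative, I will test all seven markers on independent untreated explants of the final age. Uncultured E14.5 sections will share the run, letting me separate a staining failure from a culture effect. Only consistent, correctly located signals will enter the definition.

Unless the two mesothelial markers pass, my wording will be: "Mesothelium is not assessable. Do not estimate coverage or treat missing staining as a defect." Anyone studying that layer will need uncultured tissue, a validated shorter culture or a validated lineage label.

Before circulating this, I will have a labmate apply it blind, and amend anything that flags controls as unhealthy.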